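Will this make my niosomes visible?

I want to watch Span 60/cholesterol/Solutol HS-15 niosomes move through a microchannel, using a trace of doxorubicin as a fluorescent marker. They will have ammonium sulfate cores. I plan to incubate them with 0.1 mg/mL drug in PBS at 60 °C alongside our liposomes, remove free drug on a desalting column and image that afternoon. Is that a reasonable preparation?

Yes, that will do the job. Those conditions become a problem when the aim is a high payload or economical use of drug, because niosomes of this kind entrap only about a fifth of the doxorubicin in hot PBS. Someone making a delivery formulation should load for an hour at room temperature in pH 9 Tris, where measured entrapment exceeds half.

You only need a trace for visibility. A fifth of 0.1 mg/mL is about 20 µg/mL associated with the vesicles before column dilution, which is plenty for a marker. The remaining drug would give a bright background, but your column removes it. Higher entrapment would add nothing to your measurement of where the vesicles go.

Let the suspension cool after incubation, run it through a column equilibrated in PBS, and collect the early, cloudy vesicle fraction. Protect it from light, and use unlabeled niosomes to set your imaging background. Keep the 60 °C incubation in PBS and label them alongside the liposomes as planned.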